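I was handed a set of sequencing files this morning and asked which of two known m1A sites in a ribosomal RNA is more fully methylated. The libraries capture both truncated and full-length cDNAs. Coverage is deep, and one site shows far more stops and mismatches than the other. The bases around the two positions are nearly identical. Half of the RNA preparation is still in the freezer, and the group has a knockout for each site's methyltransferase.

My first impulse is to divide one signal by the other, but what would that ratio mean? Reverse transcriptase sometimes passes m1A and inserts the correct T, leaving a read that looks unmodified. How often it does so depends on the site, even when the neighbours match. My weak site could be just as methylated as the strong one, or more so. Extra reads would only make an underestimate more precise.

So the frozen RNA is what will answer the question. Here is my order of work.

1. I will calculate a, the fraction of reads covering the 3′ neighbour that end there, and m, the mismatch fraction among reads covering the site. The signal is s = a + (1 − a)m.

2. I will check that each signal disappears in its knockout and correct for what remains, since other modifications can imitate m1A.

3. My interim report will put each occupancy between s and 100%, assuming equal recovery of stopped and read-through cDNAs. I won't offer even a tentative ranking.

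4. I will send the frozen aliquot and both knockout RNAs, purified to the same rRNA species, for nucleoside LC-MS with an isotope-labelled internal standard. Moles of m1A per mole of RNA equal (m1A/A) times the adenosines per molecule. Digestion pools the sites, so each knockout gives me the site that remains. Their sum should match wild type, allowing roughly 10% error.

5. I will divide s by occupancy to get each site's detection probability, reusable only for that site and protocol. Later comparisons across samples will still be semi-quantitative.

Could matching oligonucleotides spare me the LC-MS? They might give a straight calibration line, but its slope need not hold in native rRNA. Folding is the suspected reason, though that is untested. The evidence for unequal detection is narrow and gives me no correction factor to borrow. Step 5 will show whether my own sites differ.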